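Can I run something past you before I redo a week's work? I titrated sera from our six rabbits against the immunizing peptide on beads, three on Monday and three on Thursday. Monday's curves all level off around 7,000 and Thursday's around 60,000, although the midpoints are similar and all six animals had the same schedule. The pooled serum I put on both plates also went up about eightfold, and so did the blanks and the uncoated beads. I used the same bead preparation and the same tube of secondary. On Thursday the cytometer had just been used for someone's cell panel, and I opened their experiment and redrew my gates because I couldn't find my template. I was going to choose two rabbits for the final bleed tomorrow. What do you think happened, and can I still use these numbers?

You almost certainly inherited a higher reporter detector voltage or gain from the cell panel, and the numbers are probably usable. The pool, blanks and uncoated beads all rose by the same factor while the midpoints stayed put, which is what a change in instrument scale does. Redrawing gates wouldn't have reset those settings.

Compare one FCS file from each day, checking the following:

- Look at the reporter voltage or gain first. It's usually in the file metadata, and a higher value on Thursday would settle it.
- Check that you exported the same channel and statistic, such as median area, since height and area can differ considerably.
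- Turn off any compensation inherited from the panel, and make sure both days' gates hold single beads.

Then check that Thursday's brightest wells aren't piled up against the top of the scale. A plateau of 60,000 is comfortable on an instrument that reads to 262,144, but suspicious on one that stops at 65,535.

If nothing is clipped, calculate the Thursday to Monday ratio for the pool, using several dilutions if you have them, and divide Thursday's values by it. The two pool curves should then overlay. That brings 60,000 down to about 7,500, so Thursday's rabbits are no better on plateau. Midpoints aren't affected by the scaling, so you can compare those directly.

For tomorrow, rank the rabbits by midpoint dilution, relative to the pool on their own plate, and favour those with low binding to uncoated beads. I'd treat differences under twofold as a tie and decide on health and performance in your intended application. If the antibody has to recognise the whole protein, a quick blot or stain will tell you more than peptide titre.

If the signal was clipped or the pools won't overlay, run all six on one plate at Monday's settings, which takes about half a day. You can recover those settings from Monday's files and save them as your template.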